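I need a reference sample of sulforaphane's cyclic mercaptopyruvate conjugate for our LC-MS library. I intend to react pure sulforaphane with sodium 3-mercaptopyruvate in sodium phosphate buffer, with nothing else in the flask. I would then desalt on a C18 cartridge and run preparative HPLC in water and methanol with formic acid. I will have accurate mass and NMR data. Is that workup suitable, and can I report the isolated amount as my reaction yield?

A quick verdict that this workup inflates your yield would confuse your flask with a fecal extract. That concern comes from cabbage stem flea beetles fed sulforaphane's cysteine conjugate. Their extracts contain a 4-amino analogue, carrying the cysteine nitrogen, which partly converts to the 4-hydroxy compound during cartridge cleanup and preparative HPLC.

Your mixture contains no cysteine or ammonia to supply that amino group. Sulforaphane's own nitrogen is present in both forms and is not the one at issue. You are making the hydroxy compound directly and drawing no conclusion about enzymes, so nitrogen tracing would add nothing.

Follow the reaction by LC-MS, desalt, and collect the HPLC peak with [M−H]− 296.009. Dry the fraction, confirm its identity and purity by NMR, and weigh it. Divide the moles of pure product by the moles of limiting reagent and multiply by 100 for the percentage yield. Use the workup as planned, report that figure as the isolated yield, and add the standard to your library.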